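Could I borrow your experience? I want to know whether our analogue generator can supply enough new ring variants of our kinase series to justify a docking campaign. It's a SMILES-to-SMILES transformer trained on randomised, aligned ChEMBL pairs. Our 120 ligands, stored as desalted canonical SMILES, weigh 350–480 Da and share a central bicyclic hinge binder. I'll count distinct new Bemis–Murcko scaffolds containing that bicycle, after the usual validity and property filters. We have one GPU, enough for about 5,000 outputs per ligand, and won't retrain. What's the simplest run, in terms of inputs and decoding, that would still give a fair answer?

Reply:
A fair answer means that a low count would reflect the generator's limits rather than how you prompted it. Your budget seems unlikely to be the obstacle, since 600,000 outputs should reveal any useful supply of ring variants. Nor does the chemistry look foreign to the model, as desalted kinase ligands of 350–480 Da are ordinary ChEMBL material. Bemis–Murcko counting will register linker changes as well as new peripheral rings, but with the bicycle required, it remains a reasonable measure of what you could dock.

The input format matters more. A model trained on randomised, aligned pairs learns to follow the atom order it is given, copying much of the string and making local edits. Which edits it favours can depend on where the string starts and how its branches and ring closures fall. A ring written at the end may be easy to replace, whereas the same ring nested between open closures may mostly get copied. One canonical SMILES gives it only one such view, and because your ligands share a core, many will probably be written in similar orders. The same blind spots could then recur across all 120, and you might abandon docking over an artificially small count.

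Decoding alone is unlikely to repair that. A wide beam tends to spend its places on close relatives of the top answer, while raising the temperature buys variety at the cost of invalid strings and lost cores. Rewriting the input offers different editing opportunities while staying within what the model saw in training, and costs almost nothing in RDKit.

Since only products that keep the bicycle count, where should it sit in the rewritten string? Probably at the front, because a left-to-right decoder trained on pairs that usually begin alike has reason to copy the opening. Scattering starting atoms over the molecule would often put a peripheral ring in that protected position and leave the hinge binder open to edits.

I would therefore give each ligand one SMILES that starts in the bicycle and finishes it as early as possible, and draw all 5,000 outputs by multinomial sampling at about temperature 1.2. If your decoder allows it, supply the opening core tokens as already generated, checking that they don't freeze a substituent or close a position you want varied. Then filter, deduplicate and count.

How much this helps is known only from experiment, and the evidence is thin. Leading with the core tends to raise scaffold recovery severalfold over canonical input when sampling, and forcing the prefix adds a little more.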